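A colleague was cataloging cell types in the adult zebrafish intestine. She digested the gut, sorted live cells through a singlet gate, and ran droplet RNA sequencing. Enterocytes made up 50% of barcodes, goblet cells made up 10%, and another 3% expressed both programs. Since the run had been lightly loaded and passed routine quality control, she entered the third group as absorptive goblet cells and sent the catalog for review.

Goblet cells are joined directly to enterocytes. Such neighbors can stay attached through digestion and sorting, driving estimated doublet rates to around 30%, so light loading is no protection. Withhold the name for now. Average normalized expression within each parent, then average those two profiles. Remove the group as putative doublets if it correlates with this mixture at 0.99 or above and better than with either parent, exceeds both in UMIs and genes, lacks its own markers, and concentrates DoubletFinder calls. Claiming a new type requires seeing both programs inside individual cells.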